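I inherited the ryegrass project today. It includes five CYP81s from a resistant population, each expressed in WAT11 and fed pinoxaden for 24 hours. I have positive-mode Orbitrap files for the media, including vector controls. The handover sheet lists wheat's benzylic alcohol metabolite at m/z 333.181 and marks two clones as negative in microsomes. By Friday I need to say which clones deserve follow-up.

That metabolite is a primary alcohol, and it has had all day to oxidize further. Reductases can return aldehyde to alcohol, but anything reaching the acid stays there. If I extract only 333.181, I could reject every active clone.

I'll start from the de-esterified parent, 317.186, and add 29.974. The acid at 347.160 is my main bet, followed by the alcohol and the aldehyde at 331.165. I should expect small peaks, and I need signal above vector controls plus convincing MS/MS.

The two microsomal negatives stay in, since they may well make acid in cells. Any culture negatives get a tralkoxydim check and a microsomal pinoxaden assay, because cells can handle an easy substrate and still miss another. If the formats disagree, I'll match doses and measure uptake.

The basis for expecting acid is narrow, so I'll schedule samples at 1, 3 and 6 hours and feed alcohol to vector-only yeast. On Friday I'll recommend clones with confirmed product, leaving open which enzyme finishes the oxidation.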